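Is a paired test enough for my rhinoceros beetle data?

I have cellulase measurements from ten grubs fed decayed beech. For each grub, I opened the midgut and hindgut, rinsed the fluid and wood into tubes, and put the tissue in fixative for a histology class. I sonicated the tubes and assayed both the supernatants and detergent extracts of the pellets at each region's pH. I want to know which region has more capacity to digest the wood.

Most people would total the activity for each region and run a paired test, and that is right here. Regional comparisons can go wrong when the gut wall is ground up with the food, because enzymes in midgut tissue get counted although they probably cannot reach the wood. Your tissue went into fixative before sonication. Your readings therefore already describe the contents, including enzymes recovered from particles, and need no correction.

Subtract the blanks, multiply each rate of sugar release by the extract volume divided by the volume assayed, and divide by the grub's mass. Add the supernatant and pellet values for each region. Then take the hindgut minus midgut difference for every grub and plot those ten differences. If they are reasonably symmetric without extreme outliers, use a paired t test and give the mean difference with its confidence interval. If differences grow with overall activity, analyze log ratios instead.

Call the result luminal cellulase capacity, since the amount of beech actually digested also depends on its transit time.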